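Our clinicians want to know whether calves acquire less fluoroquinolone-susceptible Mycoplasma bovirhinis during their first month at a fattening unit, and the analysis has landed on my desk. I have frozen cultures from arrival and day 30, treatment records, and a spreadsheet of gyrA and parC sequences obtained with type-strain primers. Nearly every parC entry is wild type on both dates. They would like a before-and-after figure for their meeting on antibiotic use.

Before comparing dates, I must get parC′ sequenced from every isolate. This divergent homolog is common in Japanese field isolates, usually alongside parC, and is often the only place where Ser80 has changed. Our primers would return a perfectly good wild-type parC trace from such a strain. Half the mutants could be missing, and if one such strain swept through the pens, my figure would stay flat.

To find the homologs, I'll search field genomes with the ParC protein using tblastn and genetic code 4, keeping divergent hits and setting GyrA aside. I expect roughly 76% identity between the two types and at least 95% within each. If parC′ doesn't turn up, I'll sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

Next I need three separate primer pairs, giving 450–550 bp products across GyrA codons 70–90 and codons 67–87 of each ParC type, in E. coli numbering. Those stretches are conserved, so the 3′ ends belong on flanking differences. Sequencing products from an isolate carrying both homologs will confirm specificity.

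The cultures must be cloned before I run all three reactions, since mixtures can combine mutations from different strains and parC′ primers can pick up M. verecundum. With working controls I can accept one absent homolog, but losing both invalidates the test.

For each date, I'll count GyrA Ser83 plus Ser80 substitutions in either homolog as low susceptibility. GyrA alone tells me little. A higher-susceptibility call requires every ParC homolog present to be wild type, and other combinations get an MIC.

Finally, the parC′ evidence is an association from one country, so I'll measure MICs on a subset, including parC′-only mutants and predicted susceptible isolates. Slight overlap around 2–4 µg/mL enrofloxacin on agar is expected, while an unexplained high value means looking for a missed copy. My figure will show predicted MIC groups, which cannot promise cure, and clinical breakpoints are not established.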